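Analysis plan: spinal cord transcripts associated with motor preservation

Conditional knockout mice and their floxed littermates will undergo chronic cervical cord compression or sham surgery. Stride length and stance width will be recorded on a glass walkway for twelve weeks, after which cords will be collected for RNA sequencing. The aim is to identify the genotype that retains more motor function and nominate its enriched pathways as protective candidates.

The motor ranking must be settled before any pathway is called protective. A deletion can spare movement while heightening pain. Sore mice may take short, wide steps, so walkway labels could invert the interpretation of every transcript.

At baseline and fortnightly, all groups will receive ten 0.4 g von Frey touches per paw and three tail flick trials alongside gait recording.

Motor labels will come from two endpoint tests, each relative to shams of the same genotype. Swimming at 25–30°C unloads the paws, and speed will be distance divided by time over continuous swims without wall contact. Rotarod latency will average three trials (3.5–35 rpm, 500-second cap). Its five training days will also wait until the endpoint, in case exercise acts as rehabilitation.

A hypersensitive genotype that walks worse but performs better will be labeled motor-preserved, with suspected guarding. Poorer results on gait and both performance tests will support a true deficit. Because evidence for guarding is limited, we will repeat gait under a non-sedating analgesic to check it.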